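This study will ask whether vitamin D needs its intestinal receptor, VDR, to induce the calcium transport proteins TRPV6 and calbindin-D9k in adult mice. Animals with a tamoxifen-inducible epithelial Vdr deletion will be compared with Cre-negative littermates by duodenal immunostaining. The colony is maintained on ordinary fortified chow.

The primary comparison will use mice whose receptor is deleted before vitamin D is supplied, because staining that persists on fortified chow would not establish independence. In vessels of two mouse brain regions, endothelial RARγ deletion lowers Stra6 only moderately on chow, but nearly eliminates it when performed between vitamin A depletion and a week of refeeding. That advantage has not been shown for intestinal VDR.

A wild-type pilot will therefore establish whether withdrawing vitamin D lowers each protein and how quickly refeeding restores it, with blood calcium monitored throughout.

For proteins that pass, both genotypes will be depleted, given tamoxifen, and then randomised to refeeding or continued depletion. We will estimate the following contrast, with the mouse as the unit:

(refed − depleted controls) − (refed − depleted knockouts).

Positive cells in knockouts will be examined for the deleted exon, using a probe validated in controls, to detect incomplete deletion.

We will call induction within the refeeding window VDR-dependent if the contrast's confidence interval lies above zero.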